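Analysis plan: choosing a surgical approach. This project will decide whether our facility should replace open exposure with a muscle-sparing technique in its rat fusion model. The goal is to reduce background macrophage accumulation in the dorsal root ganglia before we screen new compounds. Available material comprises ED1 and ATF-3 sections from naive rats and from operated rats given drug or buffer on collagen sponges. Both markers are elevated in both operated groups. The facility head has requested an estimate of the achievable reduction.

Every operated animal in the archive carries a sponge, which the new technique would retain. Collagen wetted with buffer alone can recruit macrophages to neighboring ganglia and nerves without evident contact. Treating the entire excess over naive as surgical could therefore exaggerate the benefit of switching. Elevated ATF-3 will not be accepted as justification, because sponge-free surgery can match that elevation with less macrophage accumulation.

We will first run open surgery alone alongside identical surgery with a buffer sponge and naive controls. ATF-3 will be scored at day 1, and ED1-positive cells per area in ganglion and nerve at day 7.

The surgical component will be surgery alone minus naive. The implant component will be buffer sponge minus surgery alone. Only the surgical component will enter the projected saving. If it dominates, we will pilot the gentler approach with the sponge in place. If the implant component dominates, we will examine the carrier and buffer first, adding saline-soaked sponges to distinguish them.

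Prior evidence is too limited to supply these values for our product. The archive alone will be reported as showing their combined effect.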